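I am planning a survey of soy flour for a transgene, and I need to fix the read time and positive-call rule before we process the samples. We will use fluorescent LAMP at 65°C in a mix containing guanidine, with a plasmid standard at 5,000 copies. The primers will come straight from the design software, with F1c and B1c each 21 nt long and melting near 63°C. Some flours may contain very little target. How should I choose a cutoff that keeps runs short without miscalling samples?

Settle the inner primers first. Your cutoff has to fall after weak positives rise and before negatives do, and the lengths of the F1c and B1c stems can move both times. Stems shorter than the software default often give faster or cleaner reactions. Cutting yours to 16-18 nt should save roughly a quarter of the time to threshold, although background may remain.

1. Order FIP/BIP pairs with both stems shortened from their 5′ ends to 18, 16, 14 and 12 nt. Keep the 21 nt pair as the control. Leave F2, B2, the other primers and the mix unchanged.

2. Calculate the nearest-neighbor Tm of each stem alone. Concentrate on stems of 12-17 nt that stay above 45°C.

3. Run replicate plasmid positives and four no-template controls per pair for 90 minutes. Select the fastest pair whose worst control shows minimal signal. You need the whole series because the best length differs between sets, and some lengths can add background.

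4. If none is clean, try stems with Tm of 35-40°C. Near 10 nt, amplification can slow markedly.

5. Check weak samples directly. The benefit is established for one gene at thousands of plasmid copies with guanidine, and the effect on detection limit is unknown. Give the candidate and original three strong positives, eight negatives and eight replicates each at the lowest input the original usually detects. Run the low-copy products on a gel, where true products form ladders and false ones tend to smear.

6. If the candidate is faster or cleaner and detects as often, confirm it with 20 negatives and a replicated dilution series in flour extract. Otherwise, keep the original if it is adequate, or change target site.

Then lock the primers and use that pair's dilution series and negatives in flour extract to set the rule. Call a sample positive if it crosses threshold by a time that includes your weakest required standard and precedes any background.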